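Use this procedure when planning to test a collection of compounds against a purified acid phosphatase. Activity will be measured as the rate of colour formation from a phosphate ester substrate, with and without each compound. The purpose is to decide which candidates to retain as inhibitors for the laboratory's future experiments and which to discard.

1. Test at pH 5.6 and pH 8 before rejecting anything. Acid alone can hide inhibitors: cyclic AMP stimulates the enzyme Hel at the former and inhibits it at the latter.
2. Stop timed samples in NaOH, because product colour depends on pH.
3. Divide blank-corrected rates by each condition's ligand-free rate, since baseline activity differs. Extend incubation if controls are faint.
4. Retain reproducible inhibitors from either condition, because one positive condition is sufficient.
5. Inhibition may not transfer between conditions, so confirm hits at your working pH in your working buffer.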